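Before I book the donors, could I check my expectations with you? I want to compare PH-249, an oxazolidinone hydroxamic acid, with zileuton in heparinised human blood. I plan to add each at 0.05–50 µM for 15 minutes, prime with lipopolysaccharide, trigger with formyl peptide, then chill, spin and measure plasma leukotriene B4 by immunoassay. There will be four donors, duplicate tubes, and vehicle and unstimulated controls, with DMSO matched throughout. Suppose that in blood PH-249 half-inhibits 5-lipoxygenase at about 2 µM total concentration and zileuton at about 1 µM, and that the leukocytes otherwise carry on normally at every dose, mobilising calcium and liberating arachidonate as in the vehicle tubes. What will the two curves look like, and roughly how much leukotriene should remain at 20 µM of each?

For simple inhibition with a Hill slope near one, the fraction of leukotriene B4 remaining is 1/(1 + concentration/IC50). The stated potencies are total concentrations in blood, so they already include protein binding and partitioning into red cells. A few million neutrophils per millilitre supply roughly nanomolar enzyme against micromolar inhibitor, so binding to the target will not deplete either drug.

Cell damage could lower leukotriene output and masquerade as inhibition. To halve the residual signal at 20 µM, however, it would have to disable about half the producing cells. Here calcium mobilisation and arachidonate release remain normal at every dose, which excludes injury on that scale.

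Timing could matter because hydroxamic acids can be hydrolysed in plasma. Fifteen minutes is ample for cell entry, while priming typically adds about half an hour and synthesis takes a few minutes. Losing half the PH-249 would double its apparent IC50, but a potency of 2 µM under these conditions already includes any such loss.

The assay floor is the remaining consideration. Primed, peptide-stimulated blood yields roughly a few to a few tens of nanograms per millilitre. A response of 5 ng/mL would leave about 250–450 pg/mL at 20 µM, against typical detection limits of tens of pg/mL. That is measurable with modest plasma dilution, although a weak donor could approach background at the top doses.

After subtraction of the unstimulated value and normalisation to each donor's vehicle, the curves should be roughly parallel descending sigmoids on a logarithmic axis, with PH-249 shifted twofold to the right. Both start at 95–98% of control at 0.05 µM and fall to about 2–4% at 50 µM. At 20 µM, roughly 9% should remain with PH-249 and 5% with zileuton, reflecting real 5-lipoxygenase inhibition. The planned range covers both curves well.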